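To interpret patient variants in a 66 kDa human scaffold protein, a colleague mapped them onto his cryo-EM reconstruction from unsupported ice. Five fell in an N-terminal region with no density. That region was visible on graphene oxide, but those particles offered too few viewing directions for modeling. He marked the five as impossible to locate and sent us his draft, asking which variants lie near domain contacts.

Those five may still be locatable. Beneath the truncated majority, his unsupported data could contain complete particles seen from complementary directions. He should return to the unfiltered stack, strip out the populous incomplete classes, and classify the remainder repeatedly in 2D with more classes, trusting this over 3D separation. Sharp classes containing the N-terminus can join the graphene oxide refinement if they fill its gaps. The approach is little tested, so he must confirm that region's density before interpreting contacts. Failing that, trial tilting may help, despite reduced signal and uneven success.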